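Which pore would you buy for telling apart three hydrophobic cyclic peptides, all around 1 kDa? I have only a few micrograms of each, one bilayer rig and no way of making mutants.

I would buy wild-type aerolysin. It distinguishes microcystins, which are rings of this size, at tens of nanomolar, sparing sample and easing solubility. Your three will need their own dilution series.

Start in 4 M KCl, 10 mM Tris, pH 7.5, adding 25 nM peptide or less on the cis side and trying 100 to 160 mV in both polarities. Hydrophobic rings can linger, so if blockades stick or show two levels, dilute and use the higher voltage. Keep methanol stocks in glass to limit adsorption, and final methanol at 1% or less. Record each peptide alone, comparing blockade depth and duration, then run a mixture. Lower the salt if solubility is poor.

If the peptides will not enter or the signatures overlap, try wild-type α-hemolysin from the stem (trans) side at 40 to 120 mV. It is robust, wider and also distinguishes microcystins, but needs more material: one microgram gives five 100 µL fills at 2 µM. With either pore, try the opposite side before giving up.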